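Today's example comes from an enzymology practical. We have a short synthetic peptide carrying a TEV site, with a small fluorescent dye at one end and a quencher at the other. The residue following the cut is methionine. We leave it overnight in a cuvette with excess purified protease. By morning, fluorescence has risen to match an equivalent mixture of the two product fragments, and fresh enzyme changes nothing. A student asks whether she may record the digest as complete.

Yes, she may. Remember when methionine at this position causes trouble. Inside a cell, a site beside a folded domain may be cut so slowly that one further penalty leaves nearly everything intact, even overnight. Now look at our cuvette. The peptide has no folded domain to get in the way, and enzyme is plentiful. These are the conditions under which methionine is known to be tolerated. The signal matches the product standard, so she should take it at face value, record complete cleavage, and keep the substrate as it is.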